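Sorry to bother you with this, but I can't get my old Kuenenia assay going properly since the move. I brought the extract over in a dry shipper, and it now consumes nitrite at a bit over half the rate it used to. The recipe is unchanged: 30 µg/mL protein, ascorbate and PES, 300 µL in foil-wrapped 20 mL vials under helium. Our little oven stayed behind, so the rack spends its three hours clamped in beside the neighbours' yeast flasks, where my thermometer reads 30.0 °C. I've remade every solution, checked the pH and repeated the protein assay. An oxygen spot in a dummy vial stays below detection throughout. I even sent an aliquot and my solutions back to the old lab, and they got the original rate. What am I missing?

My best bet is shaking. If the rack is clamped beside yeast flasks, it is presumably on a shaker, whereas your oven stood still. Shaking can lower nitrite reduction by Kuenenia extract, which would also explain why everything worked in the old lab. The reason is uncertain, but three hours of swirling may make your 9 µg of protein stick and unfold on the glass and at the gas interface.

Run matched vials on the platform and standing still at 30 °C, in a water bath if necessary. Include both conditions with 0.5 mg/mL BSA, plus blanks without extract, and measure nitrite at 0, 30, 60, 120 and 180 minutes, using a separate vial for each point. If surface damage is responsible, the shaken vials should fall progressively behind, and BSA may give some protection.

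If standing still restores the rate, just use the water bath and keep your original recipe, so the results remain comparable with your old data. You shouldn't need mixing to clear inhibitory NO, since it can diffuse from such a shallow layer into the large headspace.

If the stationary vials are slow too, ask the old lab to measure the temperature in a dummy vial in their oven, and check your thermometer against another. The oven may have run warmer than its dial. After that, borrow some of their vials and stoppers, since detergent residue or a different rubber can inhibit a dilute extract.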